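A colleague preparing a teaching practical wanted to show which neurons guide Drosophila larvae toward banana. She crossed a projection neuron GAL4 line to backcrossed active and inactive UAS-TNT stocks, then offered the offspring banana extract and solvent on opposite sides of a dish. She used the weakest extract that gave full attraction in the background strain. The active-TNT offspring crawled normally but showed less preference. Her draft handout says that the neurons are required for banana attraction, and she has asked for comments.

Most people would start with this same comparison, since the two groups seem to differ only in whether TNT works. They also inherit different UAS chromosomes, however, and the active strain can reduce odor attraction with no driver present. Her result could reflect the stock, the neurons or both.

Her precautions do not separate these readings. Backcrossing keeps the insertion, inactive TNT cannot reproduce a leak of active protein, and larvae that crawl well may still smell poorly. A dose sufficient for the background strain may be insufficient for this stock. The artifact's cause is unproven and its evidence rests on a single odorant and assay, so she should test it with banana as follows.

1. She should repeat her crosses and also mate each TNT stock to the background strain.

2. She should offer a range of extract strengths to the two driverless groups and to driver with inactive TNT. The weakest that draws all three strongly and about equally becomes the fixed dose before any more silenced larvae are scored. This step matters most. Her original strength can stay if driverless active-TNT larvae respond normally to it.

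3. She should test all four genotypes together, each on roughly 20 dishes of 50 larvae, and score every dish as (extract count − solvent count)/(extract count + solvent count).

4. After a two-way ANOVA on driver presence and TNT form, post-hoc tests must show lower preference in silenced larvae than in both driver with inactive TNT and active TNT alone. The specific effect, reported with a confidence interval, is (driver active − driver inactive) − (active alone − inactive alone).

5. She should confirm that an unrelated driver with active TNT preserves attraction and, where possible, seek support without TNT.

Until then, the handout should report only a genotype difference. An equal deficit without the driver would leave her claim unsupported, while passing both comparisons would support it at that extract strength.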